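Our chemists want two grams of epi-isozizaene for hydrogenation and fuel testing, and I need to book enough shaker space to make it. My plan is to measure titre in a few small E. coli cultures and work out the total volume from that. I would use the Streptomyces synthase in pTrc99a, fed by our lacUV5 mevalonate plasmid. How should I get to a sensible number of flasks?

I need to settle the strain first. With this pathway, pTrc99a gives about a third of the titre available from the T7 package, so I'd be booking roughly triple the necessary volume. I'll put the synthase in pBbE7a, use DH1(DE3) for its T7 polymerase, and pilot it beside trc in that same host with the same pathway plasmid. If T7 wins as expected, it becomes the production strain. Then I'll calculate litres as 2,000 mg divided by the product of measured titre in mg/L and fractional recovery, and book flasks accordingly.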